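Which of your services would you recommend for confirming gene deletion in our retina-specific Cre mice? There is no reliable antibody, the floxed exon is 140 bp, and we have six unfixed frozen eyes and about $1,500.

I don't offer lab services, but I'd recommend RT-PCR and Sanger sequencing, in house or through a core, for roughly a few hundred dollars.

- Isolate the retinas, since other eye tissues retain the exon. Soaking eyes overnight in RNAlater-ICE at -20°C protects RNA for dissection. Extract both RNA and DNA, and include Cre-negative controls.
- Amplify cDNA from the flanking exons and sequence the band that is 140 bp shorter. If the exon is entirely coding, its loss causes a frameshift.
- Quantify by qPCR with one primer inside the exon. If the RNA is degraded, use genomic qPCR or ddPCR.

If you need to know which cells deleted, keep one eye per genotype frozen for BaseScope, but get a quote first because it could consume your budget.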